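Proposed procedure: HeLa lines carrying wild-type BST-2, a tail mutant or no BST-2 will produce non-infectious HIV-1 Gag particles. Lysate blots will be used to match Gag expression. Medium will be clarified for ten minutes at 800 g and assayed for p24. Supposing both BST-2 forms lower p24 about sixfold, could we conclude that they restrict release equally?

Comments: Unequal Gag expression is the obvious objection, but the blots cover that.

More troubling is the comparison of two low readings from an assay that counts more than its target. As a target dwindles, everything else forms a floor that hides differences. Calipers on a mouse's cheek include muscle, so quite different small tumours can measure alike.

Here the floor would be capsid protein outside particles, which probably escapes tethering. A weakened mutant could therefore pass as normal.

Most p24 left under restriction may be non-pelletable, so 5–8-fold in medium can represent roughly 20–40-fold in particles. Sixfold is a probable minimum for each line, and cannot establish equality. Not every laboratory finds this gap, so look for it in yours.

1. Keep an input aliquot, and pellet equal volumes at 23,000 g for three hours.
2. Confirm that pellet and supernatant p24 sum to the input.
3. Compare pellet ratios, and verify them by immunoblot against serial dilutions of the BST-2-free pellet.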